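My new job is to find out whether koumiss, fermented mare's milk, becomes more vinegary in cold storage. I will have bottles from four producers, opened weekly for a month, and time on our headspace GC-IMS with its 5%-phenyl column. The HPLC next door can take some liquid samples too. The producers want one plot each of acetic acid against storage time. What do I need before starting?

These signals come from vapour sorted by retention and then by ion drift, with one compound often leaving several spots. Matching both coordinates could still fool me. In kefir, one setup can miss hundreds of mg/L of acetic acid, with ethyl acetate and diacetyl together occupying three of its positions. That blindness isn't established for koumiss, but yeast-containing dairy can hold both aromas. Laboratories also disagree, even with this column type, so I need evidence from our instrument.

I'll inject each of the three alone, then compare bottles using HPLC values. If a similar bottle holds at least as much acid yet lacks the spots, I'll provisionally rename just those matching my aroma standards. I'll also double one aliquot's acid and match its pH to an untouched partner. No growth rules a spot out as an acid measure, though growth won't prove it pure.

Only overlap warrants changes: a drift tube near 120 °C for diacetyl, if ours allows, followed by all three standards again, then trying a polar column if anything still coincides. Until that is settled, the producers get HPLC plots.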